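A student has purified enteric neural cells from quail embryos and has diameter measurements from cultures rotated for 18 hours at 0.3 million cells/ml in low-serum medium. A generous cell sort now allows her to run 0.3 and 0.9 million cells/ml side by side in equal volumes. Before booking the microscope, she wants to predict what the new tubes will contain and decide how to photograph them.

**1. Most people would first triple the count and leave diameter unchanged. What is a better forecast?**

She should expect smaller aggregates and well over three times as many. A poorly adhesive layer of crest cells limits growth, but size is only steady up to roughly 0.5 million cells/ml and declines at higher densities. Arguing that extra collisions make larger aggregates misses by even more. Crowding may start many clusters that use up the free cells and then fuse poorly, although that explanation is untested.

**2. How can she put a number on the increase?**

Because the cells hardly divide, she can balance cell input against aggregate volume. For equal culture volumes and packing:

N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³)

The symbols denote aggregate number (N), starting density (C), incorporated fraction (f) and diameter (d). Supposing diameters fell by 15% and incorporation stayed equal, she would get 3/0.85³, or about five times as many. Support for the trend comes from a single laboratory, so she should measure the real fall in a pilot at both densities.

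**3. How should she run and check the comparison?**

She should count cells after recovery from sorting and keep timing, rotation and the proportion of neurons alike, since all affect size. The dense tube determines magnification, with 20× phase contrast as a first choice. The sparse tube determines field number: four aggregates per field would require 13 fields to reach at least 50.

To measure diameters, she lets aggregates sink for five minutes, transfers the bottom 20 µl to a non-adhesive dish and swirls them inward. Totals require tiling the whole sample, because swirling crowds the centre. Inclusion rules should be fixed in advance, with small or loose clusters logged separately. Finally, she repeats with fresh preparations and looks for dead or unincorporated cells if diameter drops without number more than tripling.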